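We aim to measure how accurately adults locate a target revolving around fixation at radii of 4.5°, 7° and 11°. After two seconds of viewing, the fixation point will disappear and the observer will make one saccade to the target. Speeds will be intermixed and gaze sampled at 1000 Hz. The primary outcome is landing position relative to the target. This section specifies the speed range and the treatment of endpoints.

Saccades to a circling target land increasingly far inside its path as speed rises, beginning far below the attentional limit of approximately 2 rev/s. That limit therefore cannot define our range. The loss appears to depend chiefly on linear speed, making a given revolution rate more damaging on larger orbits.

We require an amplitude-to-radius ratio of at least g = 0.85. The relation v_max = −100 ln[(g − 0.39)/0.56] yields about 20°/s. Applying f_max = v_max/(2πR) gives ceilings of 0.71, 0.45 and 0.29 rev/s, from smallest radius to largest.

Scaling by linear speed is not firmly established. We will therefore pilot each radius at zero, half, one and two times its ceiling, removing the target when the eye starts moving. A mixed model with observer random effects will update the ceilings and assess whether radius still matters.

Endpoints will not be excluded for missing the orbit. Each observer's peak velocities will be checked for slowing against a√amplitude, fitted to stationary trials. Angular error will be analysed separately, and radial shortfall will not be interpreted as perceived position.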